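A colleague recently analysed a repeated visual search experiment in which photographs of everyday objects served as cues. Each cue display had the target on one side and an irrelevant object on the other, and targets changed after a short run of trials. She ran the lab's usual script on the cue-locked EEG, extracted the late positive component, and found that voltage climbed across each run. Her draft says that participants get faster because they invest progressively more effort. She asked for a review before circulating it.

Object photographs tend to evoke a largely negative waveform, whose late portion weakens with repetition. The climb may therefore be a negativity moving toward zero. The script assumed a positivity from timing alone, so the effort conclusion is unsupported.

She should first establish what occupies 475–700 ms. With averaged mastoids and a 200 ms pre-cue baseline, she should average over repetitions and inspect the scalp map alongside separate Fz, Cz and Pz traces. Her label requires a centroparietal positivity. Sustained frontocentral negativity favours a negative slow wave, which she should rescore as signed mean voltage at Cz. Higher values on later trials then mean a smaller component. The preceding N2 (200–250 ms) and N400 (350–450 ms) each need their own score.

Any memory claim should also agree with contralateral delay activity, calculated as contralateral minus ipsilateral voltage at PO7/8 and P7/8 over 300–1000 ms, before search begins. A decline there would argue against growing load. Evidence for the slow-wave label is limited, so she should avoid presenting it as a pure effort measure.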